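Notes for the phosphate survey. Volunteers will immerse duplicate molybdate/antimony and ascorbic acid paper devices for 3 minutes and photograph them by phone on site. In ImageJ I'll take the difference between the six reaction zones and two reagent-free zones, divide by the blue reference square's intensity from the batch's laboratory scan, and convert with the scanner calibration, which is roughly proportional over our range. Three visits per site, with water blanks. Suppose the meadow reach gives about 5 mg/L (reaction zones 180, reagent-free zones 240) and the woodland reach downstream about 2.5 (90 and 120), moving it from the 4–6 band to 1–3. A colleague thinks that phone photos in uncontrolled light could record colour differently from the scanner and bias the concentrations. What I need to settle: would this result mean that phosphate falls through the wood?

The meadow difference is 240 − 180 = 60 and the woodland difference is 120 − 90 = 30, hence the apparent halving. But the reagent-free zones have halved too, and they cannot respond to phosphate. At both sites the reaction zones are exactly 75% as bright as the bare paper. That is what the same colour looks like in a darker photograph, as expected under trees.

My colleague is right. Subtraction removes an additive offset, but lighting scales the difference. Dividing by the blue square from the laboratory scan applies the same constant to both photographs and corrects nothing. Repeat visits would reproduce the shade, and water blanks would read near zero in either light.

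I should normalise within each photograph, using the reagent-free zones or a reference square in the same frame, recalibrate that way, and check standards in sun and shade.

This result would not mean that phosphate falls through the wood. Both reaches give a fractional darkening of 0.25, indicating about the same concentration, and the change of band is a lighting artefact.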